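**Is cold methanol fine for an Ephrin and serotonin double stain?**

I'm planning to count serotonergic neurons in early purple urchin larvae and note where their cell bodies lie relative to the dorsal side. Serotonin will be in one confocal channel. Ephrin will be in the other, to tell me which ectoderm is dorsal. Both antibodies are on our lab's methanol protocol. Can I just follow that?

Yes, you can. There is a fixation issue with Ephrin in this species, but it arises when someone wants to know which part of a cell carries the protein. With PEM, a fixative buffered to stabilize the cytoskeleton, the bulk of the dorsal signal is seen on hairlike basal extensions called cytonemes. Methanol and standard formaldehyde don't bring those out, going by the limited qualitative evidence, so the ligand appears to belong only to cell bodies. For that sort of mapping you would want PEM.

You are using Ephrin to tell one side of the animal from the other. All three fixatives label the correct tissue, and stained cell bodies are enough for a landmark. Seeing the extensions would change neither your orientation nor your neuron count.

Take stacks deep enough to include all the neurons, orient each specimen by its Ephrin-positive ectoderm, and count in the serotonin channel. Stick with the methanol protocol you already have.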